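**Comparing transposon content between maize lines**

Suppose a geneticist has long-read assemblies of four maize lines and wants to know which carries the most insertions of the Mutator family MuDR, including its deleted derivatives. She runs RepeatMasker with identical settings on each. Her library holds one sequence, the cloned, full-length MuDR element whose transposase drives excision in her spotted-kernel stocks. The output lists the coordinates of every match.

She can count these matches directly. Superfamily totals go wrong when a library entry bears a name that no transposase supports, because RepeatMasker passes that name to every hit. Her only entry encodes the established transposase of the founding Mutator family, so its classification is settled.

She should join fragments belonging to one insertion, including those on either side of an internal deletion, and apply the same length and identity cutoffs to all four lines. She can then count each locus once and rank the lines, provided the assemblies are similarly complete.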